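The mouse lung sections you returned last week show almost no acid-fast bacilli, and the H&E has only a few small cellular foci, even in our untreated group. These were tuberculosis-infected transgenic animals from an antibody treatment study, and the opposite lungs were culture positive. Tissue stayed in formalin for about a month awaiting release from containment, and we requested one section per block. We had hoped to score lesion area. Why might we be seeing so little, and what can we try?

The likeliest explanation is a modest bacterial burden combined with very limited sampling. Culture detects far fewer organisms than microscopy, and one section contains roughly a thousandth of a lung, so 10,000 CFU may mean only a handful of bacilli per slide. Formalin would not erase inflammation, so the quiet H&E suggests that lesions were small or were missed.

Please check the untreated group's CFU and harvest day first, as these best separate the possibilities:

- The infection may have been early or light. After low-dose aerosol, lesions are usually slight before three to four weeks, and bacilli are hard to find below roughly 100,000 CFU per lung. In that case, your slides may be accurate.
- The sections may have missed patchy lesions, particularly if they were shallow. If counts approached a million at four weeks or later, request four to six levels, 100 to 200 µm apart, with an H&E and unstained spares at each.
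- The stain may be underdetecting bacilli, since prolonged fixation and solvent processing can weaken acid-fastness. Try auramine-rhodamine or a Fite stain alongside known positive tissue, ideally fixed for a similar time. Mycobacterial immunohistochemistry or RNA in situ hybridization is the fallback, as neither depends on acid-fastness.

I'd pilot the extra levels and stains on the two or three untreated animals with the highest counts before cutting everything. If lesions appear, scan equally spaced levels from every animal and measure lesion area as a percentage of total tissue, blinded, with one value per mouse. If they remain tiny, area scoring is unlikely to separate your groups. Count foci per square millimeter or quantify macrophage staining instead, and keep CFU as the main endpoint.

For the next study, add a pathology cohort at six to eight weeks, inflate the same lobe with formalin each time and embed it flat. If your biosafety rules allow, move the tissue to 70% ethanol after the validated inactivation period while it awaits release.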